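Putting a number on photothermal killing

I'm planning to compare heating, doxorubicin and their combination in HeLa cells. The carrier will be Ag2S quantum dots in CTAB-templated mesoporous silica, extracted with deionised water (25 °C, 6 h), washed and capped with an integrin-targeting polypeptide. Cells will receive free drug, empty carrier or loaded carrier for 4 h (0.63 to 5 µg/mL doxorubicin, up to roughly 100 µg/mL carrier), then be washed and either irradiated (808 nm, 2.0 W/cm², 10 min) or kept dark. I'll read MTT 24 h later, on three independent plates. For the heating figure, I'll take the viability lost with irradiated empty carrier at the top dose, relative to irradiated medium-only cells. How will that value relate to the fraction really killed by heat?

It will very probably overestimate the fraction killed by heat, perhaps greatly, because your empty carrier is likely to kill cells in the dark.

The cause is the extraction. The CTAB template is held in the pores by attraction between its cationic head groups and the negatively charged silica. Removing it normally takes ion exchange, using acidified alcohol or ammonium nitrate in ethanol, and water at 25 °C will leave much of it behind. Is that enough to matter? Template makes up roughly a third of such particles as made. Even if only 10% of your carrier's mass were residual surfactant, 100 µg/mL would carry 10 µg/mL, or about 27 µM. CTAB damages membranes and mitochondria at roughly a few to ten micromolar, so partial release would suffice. The peptide cap cannot be relied on to seal it in, and particles taken up during the 4 h will keep leaking after the wash.

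Your irradiated medium-only reference accounts for the laser, but those cells never meet the carrier. The difference you calculate therefore combines surfactant toxicity with heating. As an illustration, if viability were 20% with irradiated carrier and 40% with carrier in the dark, you would credit heat with an 80% loss when irradiation had added only 20 percentage points. Three plates would reproduce the same bias, and it would also inflate the apparent effect of delivered doxorubicin.

You already have dark empty-carrier wells, so compare the irradiated wells with those at each dose. That gives the additional effect of light, although it will be a poor measure of heat alone if most cells are already dying or have been sensitised by surfactant. For a usable heating figure, extract the template by ion exchange before loading and capping, check that the surfactant's C–H bands have gone by FTIR, and confirm that dark viability at 100 µg/mL is close to that of untreated cells.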